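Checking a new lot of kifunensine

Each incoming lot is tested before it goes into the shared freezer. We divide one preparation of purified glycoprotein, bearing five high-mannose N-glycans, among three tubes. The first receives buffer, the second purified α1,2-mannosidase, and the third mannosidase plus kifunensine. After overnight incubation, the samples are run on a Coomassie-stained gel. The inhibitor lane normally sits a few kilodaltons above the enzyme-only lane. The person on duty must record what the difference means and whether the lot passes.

1. Read the higher band as retained mannose. In cells treated for many hours, a similar shift can include a polypeptide change, possibly delayed signal cleavage in a protein such as EDEM1. These tubes all hold the same purified polypeptide, with nothing to synthesize or process it, so that concern does not apply and a PNGase F comparison is unnecessary.
2. Confirm that the enzyme-only band runs below the buffer band. Inhibition can be judged only if the mannosidase was active.
3. Compare that drop with the expected loss, which is glycans × mannoses removed × 162 Da. Five glycans losing up to four residues apiece give at most about 3.2 kDa. Expect only rough agreement, because gel masses are approximate.
4. Pass the lot if the inhibitor band lines up with the buffer band, since this shows that trimming was blocked. An intermediate position indicates partial inhibition, so remake the dilution and repeat.
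5. File the image with the lot number and concentration, so that the next delivery can be tested under matching conditions.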